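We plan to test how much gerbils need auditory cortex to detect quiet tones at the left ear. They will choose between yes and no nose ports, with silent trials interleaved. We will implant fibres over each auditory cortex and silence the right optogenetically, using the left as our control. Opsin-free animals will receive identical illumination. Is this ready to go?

Heating is the usual objection, but your opsin-free animals will reveal any effect of light alone.

My concern is that both conditions make a paired system lopsided. A manipulation with a second consequence makes its intended target look too important. Yeast biologists who delete FLO11 to smooth a colony also alter many genes, possibly through feedback, and can wrongly blame colony shape.

Your second consequence could be choice bias. Mice detecting whisker movements can shift toward "no" under contralateral silencing and "yes" under ipsilateral silencing, probably because downstream competition is disturbed. A control that moves the opposite way would magnify your apparent hearing deficit. Even whisker results differ between labs, so treat this as a possibility to check.

Before starting, add simultaneous bilateral silencing to your two conditions, keeping power per fibre constant. Compare all three with laser-off at every sound level, including silence. If opposite false-alarm shifts appear and cancel bilaterally, take the remaining bilateral drop in sensitivity as the auditory contribution.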